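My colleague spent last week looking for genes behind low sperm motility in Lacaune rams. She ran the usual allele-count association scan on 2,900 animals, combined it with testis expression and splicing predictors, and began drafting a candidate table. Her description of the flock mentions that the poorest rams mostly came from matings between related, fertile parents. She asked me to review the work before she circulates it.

Feed recessive GWAS statistics into S-PrediXcan and colocalization wherever they give stronger peaks than the additive scan. Affected sons of related, fertile parents suggest that two copies are needed, so her table may omit whole loci. She should refit with 1/0/0 and 0/0/1, choose the lower P value per variant, negate the 1/0/0 effects and apply no significance filter. The dosage predictors can stay, since transcripts may respond additively to the same haplotype. Gene P values will be approximate, with untested calibration, so she must check background inflation and insist on colocalization.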